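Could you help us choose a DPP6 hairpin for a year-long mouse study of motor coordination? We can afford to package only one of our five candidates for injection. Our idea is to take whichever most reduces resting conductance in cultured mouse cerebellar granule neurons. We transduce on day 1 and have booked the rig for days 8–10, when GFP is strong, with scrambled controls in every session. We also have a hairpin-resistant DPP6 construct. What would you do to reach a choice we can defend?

The most important change is to move your booking to days 14–18 after plating. At days 8–10 these neurons are still changing electrically, and DPP6 knockdown alters conductance much more once they stabilise at about two weeks. You could discard a good candidate, because neither same-day controls nor capacitance normalisation can recover an effect that has not developed.

1. Plan backwards from that window. Arrange feeding and spare coverslips to keep cultures healthy through day 18. If six conditions will not fit, add preparations instead of starting sooner.

2. Confirm maturity in scrambled controls. They should fire strong trains without sodium channel blockers, and resting potential and input resistance should show no trend across days. If your protocol is uncharacterised, pilot control and knockdown cells around days 10, 14 and 18, then fix the window. The timing evidence is qualitative and comes from one laboratory. It does not separate maturation from longer hairpin exposure or show that rankings change with age.

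3. Interleave all six conditions. Calculate G = ΔI/ΔV from small steps near rest, and record capacitance, resting potential and threshold current.

4. Look for depolarisation, higher input resistance and a several-fold lower threshold current, with unchanged capacitance. Expect some conductance to remain, perhaps around 1 nS, but estimate that floor from your own cells. Treat candidates that reach it as tied.

5. Test the leaders for specificity. The control-minus-knockdown current should rectify outwardly and reverse near the potassium equilibrium potential. Resting conductance should lose its sensitivity to pH 6.0, zinc or muscarine, as expected when a TASK-3-like current is lost. Judge acid block by conductance, since low pH also blocks sodium channels and confounds firing threshold.

6. Check that your rescue construct resists each leading hairpin and restores resting properties.

Package a hairpin that has a large effect in mature cultures and passes these checks, then verify its knockdown in the animals.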